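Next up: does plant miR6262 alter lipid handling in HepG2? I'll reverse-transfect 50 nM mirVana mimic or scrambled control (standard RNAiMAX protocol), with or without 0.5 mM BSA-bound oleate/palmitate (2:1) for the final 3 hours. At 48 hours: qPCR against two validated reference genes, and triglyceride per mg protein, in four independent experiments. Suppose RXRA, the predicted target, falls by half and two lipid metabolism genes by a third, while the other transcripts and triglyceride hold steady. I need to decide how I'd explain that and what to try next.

RXRA partners PPARα and LXR, so halving it could plausibly lower a couple of lipid genes. Could toxicity give the same picture? The scrambled wells share the reagent and RNA dose, and three hours of oleate-rich, BSA-bound fatty acid is mild for HepG2. The mimic itself would have to be toxic, and that should disturb transcripts more broadly. With the others steady, and normalisation correcting for cell number, cell death is a poor explanation.

My reading would be that the mimic selectively lowers RXRA and two lipid genes, possibly through reduced RXRα signalling, without changing triglyceride under these conditions. Steady triglyceride is unsurprising, since a three-hour load mostly reflects uptake and esterification by existing enzymes.

Next I'll blot for RXRα and test direct targeting with a reporter carrying the predicted site, intact or mutated. Then I'll see whether RXRA siRNA reproduces the two gene changes and whether mimic-resistant RXRA restores them. A 24-hour fatty acid load will give any effect on lipid storage more time to appear.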